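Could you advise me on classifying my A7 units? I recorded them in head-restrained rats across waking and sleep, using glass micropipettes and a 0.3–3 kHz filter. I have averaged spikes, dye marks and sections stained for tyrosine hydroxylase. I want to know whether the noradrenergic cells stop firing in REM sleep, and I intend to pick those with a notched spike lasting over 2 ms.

Your notch requirement could discard most of the cells you want, and slow ordinary spikes can exceed 2 ms. Look instead for a trough that is late relative to the first phase.

With the main peak upward, measure from onset to the following baseline crossing (D2) and from onset to the trough (D3). Calculate D3/D2, which removes overall stretching. Values above about 1.7 identify candidates, notched or smooth. This threshold is provisional, so confirm a gap in your ratios before viewing sleep firing. Call candidates located among stained neurons putative noradrenergic.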